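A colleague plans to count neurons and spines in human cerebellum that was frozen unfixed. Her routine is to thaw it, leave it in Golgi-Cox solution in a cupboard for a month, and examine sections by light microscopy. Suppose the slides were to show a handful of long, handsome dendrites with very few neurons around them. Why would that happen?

The cupboard is the weak point in her plan. At room temperature this material shows only about a quarter of the neurons that it shows near 0 °C, even while a few dendrites fill impressively. Thawed tissue may digest itself when warm, but the solution is also a fixative, and temperature could instead alter how deposits form. Whichever is responsible, cold brings out more neurons and spines. She should accept a somewhat shorter visible reach and impregnate in a dark ice-water bath for 30 days.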